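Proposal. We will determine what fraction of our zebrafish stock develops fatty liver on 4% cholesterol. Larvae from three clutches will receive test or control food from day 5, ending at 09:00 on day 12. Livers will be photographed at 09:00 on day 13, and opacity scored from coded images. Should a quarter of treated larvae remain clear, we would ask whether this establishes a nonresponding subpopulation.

Review. Observer bias is the customary objection to a visual score, but coding the images answers it. My concern is that an inability would be inferred from animals that have hardly been pressed. Where an effect depends on load, testing near rest makes it seem smaller or absent. Physiologists meet this with a hormone that inhibits calcium-activated potassium channels: it appears to do nothing in resting muscle cells, and its action emerges once calcium is held high enough to open the channels.

Here cholesterol supplies the effect and food deprivation the load, although the mechanism is different and unproven. Your schedule allows 24 hours, when roughly a quarter of responders can still look clear. Timing alone could thus create the whole proposed subpopulation.

Please extend the fast to about 48 hours. You might expect this to drain the liver, but opacity becomes stronger and more consistent, whereas a single day offers little over scoring fed larvae. Transfer both groups to food-free water on day 12 and photograph on day 14, checking that controls stay clear. Because the timing rests on small samples and stocks vary, also image some individually housed larvae at 0, 24 and 48 hours before designating any as nonresponders.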